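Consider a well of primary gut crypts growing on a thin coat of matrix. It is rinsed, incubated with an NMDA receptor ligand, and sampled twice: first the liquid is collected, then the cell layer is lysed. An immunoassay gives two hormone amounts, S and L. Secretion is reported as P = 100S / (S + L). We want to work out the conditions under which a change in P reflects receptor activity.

The denominator represents total hormone only if the secreting cells reach the lysate. If a fraction f is lost after secreting,

P = 100S / [S + (1 − f)L].

For S = 5 and L = 95, setting f = 0.5 moves P from 5% to about 9.5% without extra release. Earlier losses, during rinsing, shrink both signals.

Now consider the receptor. Borrowing from neurons, its unblocked fraction is approximately

B = 1 / (1 + [Mg²⁺] × exp(−0.062V) / 3.57),

with concentration in mM and voltage in mV. Maximizing B suggests removing magnesium. But f can depend on magnesium too: established crypts may detach quickly without it, even in calcium, plausibly because integrins lose their grip. GLUTag tolerance tells us nothing about f for crypts. We must therefore secure attachment first, and the procedure follows.

1. Keep magnesium in every rinse and, by default, the incubation. Use 138 NaCl, 4.5 KCl, 4.2 NaHCO₃, 1.2 NaH₂PO₄, 2.6 CaCl₂, 1.2 MgCl₂, 10 HEPES and 1 glucose (all mM, pH 7.4), plus 0.1% fatty-acid-free BSA and 10 µM glycine.

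2. Estimate f yourself, because detachment has only been described informally and these remedies are unvalidated. Count fixed fields before and after complete mock assays at 1.2, 0.6, 0.3 and 0.1 mM. Select the lowest level matching 1.2 mM for retention, LDH leakage, basal release and forskolin/IBMX response.

3. At −60 mV, B is only about 0.07 at 1.2 mM and 0.22 at 0.3 mM, so an unchanged P cannot exclude receptors.

4. If magnesium cannot fall, raise V modestly with KCl, matching controls for its own secretory effect. Otherwise, go magnesium-free in a tolerant line with verified subunit and hormone expression, such as GLUTag for GLP-1, though not PYY.

5. Nothing here predicts the response's direction. Test antagonists with and without agonist plus glycine, try both 10 and 300 µM glycine, and confirm specificity by GluN1 knockdown.

6. Spin floating cells out of S, and verify attachment each time. Suspect any rise in P when crypt counts or S + L fall.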